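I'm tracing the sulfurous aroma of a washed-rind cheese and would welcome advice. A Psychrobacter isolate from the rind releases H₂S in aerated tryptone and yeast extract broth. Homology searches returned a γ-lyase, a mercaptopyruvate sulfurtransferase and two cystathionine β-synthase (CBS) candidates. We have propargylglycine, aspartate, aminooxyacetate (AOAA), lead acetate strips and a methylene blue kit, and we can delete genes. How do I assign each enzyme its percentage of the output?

The usual approach treats the drop caused by each inhibitor as its target's share, but that assumes every target makes sulfide. Bacterial CBS candidates are often CysK or CysM, which use up sulfide to make cysteine. They depend on pyridoxal phosphate, which AOAA attacks. With your γ-lyase still working, AOAA may well increase H₂S, even at a low dose in rich broth.

1. Label each candidate as a producer or consumer from its annotated reaction. Predict each drug's effect from net H₂S = production − consumption.
2. Test 50 μM AOAA, 7.5 mM propargylglycine and 3 mM aspartate separately against untreated cultures.
3. Hang 2% lead acetate strips for about 20 hours, keeping controls pale enough to reveal darkening. Quantify with methylene blue and normalize to cell density.
4. Delete and complement cysK. If both deletion and AOAA raise H₂S, report a sink and assign it no share of production.

This expectation comes from one species, and CysK inhibition is inferred. Check that AOAA adds little in your mutant, and titrate it, since higher doses may also inhibit the γ-lyase.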